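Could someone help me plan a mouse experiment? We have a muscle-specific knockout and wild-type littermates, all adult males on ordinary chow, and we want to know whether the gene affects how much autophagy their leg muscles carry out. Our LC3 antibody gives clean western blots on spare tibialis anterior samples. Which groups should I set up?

LC3-II abundance reflects both formation and clearance, so block clearance. Inject colchicine (0.4 mg/kg intraperitoneally) or vehicle at 0 and 24 hours, harvest at 48, and compare the colchicine-minus-vehicle difference between genotypes.

Pilot this in fed wild types first. LC3-II usually rises, but not in every laboratory, and without that rise a genotype difference can stay hidden. If the pilot fails, or you want induced flux, add groups fasted during treatment, as briefly as possible, with explicit approval and close monitoring. Do not increase the dose, because 0.6 mg/kg can kill.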